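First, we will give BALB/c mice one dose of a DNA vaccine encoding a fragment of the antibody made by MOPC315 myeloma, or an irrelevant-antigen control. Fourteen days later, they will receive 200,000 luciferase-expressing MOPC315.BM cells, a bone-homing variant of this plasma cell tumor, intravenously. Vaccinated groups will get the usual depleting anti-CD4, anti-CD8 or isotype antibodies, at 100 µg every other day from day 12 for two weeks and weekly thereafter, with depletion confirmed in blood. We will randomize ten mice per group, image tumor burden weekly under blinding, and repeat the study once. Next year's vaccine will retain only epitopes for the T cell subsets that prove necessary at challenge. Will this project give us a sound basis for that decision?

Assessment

Light from the mice reflects living tumor cells, attenuated by bone and overlying tissue. That attenuation should be similar across randomized groups, and blinded serial imaging with a repeat study should detect a large loss of protection. Incomplete depletion is another possibility, since blood does not perfectly represent marrow, but sustained dosing at this level generally depletes well. Neither is a strong objection.

Reading tumor burden as lost or retained vaccine protection then assumes that the antibodies do not change tumor growth on their own. Anti-CD4 also removes most regulatory T cells, which can unleash immunity unrelated to the vaccine. Plasma cell tumors can also express T cell markers aberrantly, so a direct effect is possible unless this stock is known to lack them. Either effect could keep burden low even though protective helper cells had been removed, making them look dispensable. Conversely, anti-CD8 could accelerate growth by removing natural resistance. Undepleted control mice cannot separate these effects from vaccine protection.

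The last step runs from the subsets needed at challenge to the epitopes needed in a vaccine. Depletion begins on day 12, by which time CD4 cells have had most of the priming period to license dendritic cells, support CD8 expansion and help B cells. Protection could therefore survive their removal despite having depended on them. A vaccine stripped of helper epitopes might then fail to raise the very CD8 response it was designed around. Repeating the experiment would only reproduce that misleading result.

As it stands, the project carries a real risk of discarding useful CD4 epitopes. The gap concerning priming is certain, while independent antibody effects are plausible but of unknown size. The study should proceed with two changes. Give the irrelevant-antigen mice the same three antibody treatments, so that protection is measured within each treatment. Also add CD4 depletion beginning before immunization, for both vaccines, and retain helper epitopes unless protection survives that as well.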